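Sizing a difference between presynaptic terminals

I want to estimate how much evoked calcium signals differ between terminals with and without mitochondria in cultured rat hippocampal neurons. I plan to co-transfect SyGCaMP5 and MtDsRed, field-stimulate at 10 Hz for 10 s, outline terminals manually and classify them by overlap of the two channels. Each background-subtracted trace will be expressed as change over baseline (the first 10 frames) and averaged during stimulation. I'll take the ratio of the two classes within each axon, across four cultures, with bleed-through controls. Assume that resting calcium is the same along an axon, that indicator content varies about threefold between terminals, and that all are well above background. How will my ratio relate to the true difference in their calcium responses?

I first wonder whether threefold variation in brightness could create a difference between the classes. Fluorescence is the amount of indicator multiplied by a function of calcium, so the amount cancels when I divide change by baseline. With equal resting calcium, every terminal is normalised to the same starting state. Residual background could spoil this, but to bias the ratio by 10% it would need to be roughly a tenth of baseline in one class, which is unlikely after subtraction in terminals this bright.

Could extra indicator buffer the response? It can blunt and slow a single transient, but during a ten-second train calcium approaches a plateau set by influx and removal. Buffering mainly changes the time taken to get there, so I expect little effect on the average.

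That leaves the sensor's response curve. GCaMP5G is cooperative, with half-saturation around 0.45 µM. At a rough estimate of a few hundred nanomolar during this train, I expect it to be responsive and well short of its ceiling. As a rough illustration, a calcium rise that is 25% smaller would give about 40% less signal near 0.25 µM, and about 25–30% less near 0.5 µM.

I therefore expect the ratio to be a sound comparison of evoked signals, with the right direction and no appreciable bias from resting brightness. Its size should be comparable to the underlying calcium difference, probably somewhat larger. I would proceed as planned and report it as a ratio of ΔF/F responses, calibrating only if I needed a concentration ratio.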